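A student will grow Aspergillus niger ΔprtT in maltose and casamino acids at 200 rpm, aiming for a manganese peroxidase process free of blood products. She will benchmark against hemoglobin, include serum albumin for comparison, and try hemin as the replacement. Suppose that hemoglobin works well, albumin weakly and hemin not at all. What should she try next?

Model answer: The replacement keeps one component of a successful additive and discards its bulk. Bulk can have effects of its own, which are easily assigned to the more interesting component. Thus an enzyme overexpressed in fly clock cells may seem to shift daily activity specifically, although unrelated proteins do likewise, possibly through the strain of making them. Here she may have discarded the useful part, the protein, and could lose months improving heme delivery.

Albumin's weakness does not exclude this, because it is a poor stand-in in this system. Heme-free soy protein and skim milk can equal hemoglobin even when prtT is deleted. Since other laboratories report differing results, including benefits from hemin, she should test both explanations. She should add 5 g/L soy or 7.5 g/L milk from 50 g/L stocks autoclaved for 15 minutes, and compare daily for four days with filtered hemoglobin, freshly prepared hemin and no supplement. If either protein matches hemoglobin, she has her replacement.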